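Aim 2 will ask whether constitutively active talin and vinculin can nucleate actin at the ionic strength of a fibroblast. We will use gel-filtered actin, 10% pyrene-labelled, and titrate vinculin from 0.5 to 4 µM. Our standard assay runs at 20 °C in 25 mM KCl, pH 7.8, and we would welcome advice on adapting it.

Review: The aim singles out one property of the cell, although the assay differs from the cell in several. When conditions pull a reaction in opposite directions, correcting only one can impose a handicap without its natural compensation.

Here salt probably weakens electrostatic binding, while warmth and lower pH favour assembly and may supply more nuclei to stabilise. At 20 °C and pH 7.8, nucleation by this pair is undetectable by 75 mM KCl, so the applicants could wrongly dismiss it as a low-salt curiosity.

Raising salt alone gives a false negative here, since the complex nucleates strongly in 100 mM KCl at 37 °C and pH 7.0. Please specify those three settings together, with pH adjusted at 37 °C and temperature checked inside the cuvette. Normalise to actin alone in the same conditions, and retain the standard low-salt assay to verify that the complex is active.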